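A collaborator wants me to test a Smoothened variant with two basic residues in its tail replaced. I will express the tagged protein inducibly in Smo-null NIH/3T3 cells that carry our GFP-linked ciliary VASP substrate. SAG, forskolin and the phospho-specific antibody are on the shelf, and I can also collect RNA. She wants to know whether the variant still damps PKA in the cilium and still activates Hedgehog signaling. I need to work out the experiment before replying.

She has asked two questions, and each needs its own measurement. It would be tempting to answer both from the staining, but W622A/R632A/R633A lowers that signal while failing to induce Gli1. That same mutant rules out using qPCR alone to declare suppression lost. Labs have obtained differing results, so I want both measurements from our own cells.

First I will tune the assay without SAG, finding a forskolin dose that gives an intermediate response and making sure H89 blocks it.

Next I will plate null, wild type and her variant, each with and without SAG, for both staining and Gli1 mRNA. A635S goes in as the example of weakened suppression. I expect it to leave Gli1 uninduced, but I won't require its staining to match null. I will use the tag to check that ciliary receptor levels are comparable.

For the coverslips, I can use 24 hours of 100 nM SAG followed by 15 minutes of 100 nM forskolin, provided my titration supports that pulse. I will draw ciliary masks from GFP, subtract the neighboring background separately in each channel, and take phospho-VASP over GFP.

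Before looking at her variant, I will compare SAG-treated wild type with null. If they don't differ, the assay needs fixing.

If her variant's two readouts agree, that conclusion covers this variant under these conditions. If it suppresses without inducing Gli1, I will first try a SAG dose series beside wild type, knowing that this is unproven as a way to uncover a partial defect. I won't name a mechanism. Even for the triple mutant, partial PKA inhibition and disruption of a separate step are only possibilities, and a low ratio does not prove normal binding.

I will tell her to expect two results, reporter suppression and Gli1 induction, and I will send both even if they disagree.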